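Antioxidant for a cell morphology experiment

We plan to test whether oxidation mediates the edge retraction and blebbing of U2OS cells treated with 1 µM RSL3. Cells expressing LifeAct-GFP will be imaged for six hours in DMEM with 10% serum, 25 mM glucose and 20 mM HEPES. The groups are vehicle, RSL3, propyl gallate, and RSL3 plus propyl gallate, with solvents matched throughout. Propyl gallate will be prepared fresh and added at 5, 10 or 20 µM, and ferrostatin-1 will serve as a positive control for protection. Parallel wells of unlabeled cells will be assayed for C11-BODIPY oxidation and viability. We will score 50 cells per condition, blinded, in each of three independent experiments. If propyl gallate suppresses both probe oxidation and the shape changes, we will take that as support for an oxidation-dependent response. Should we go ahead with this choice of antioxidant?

RSL3 inhibits GPX4 and lets lipid peroxides accumulate, so you want an antioxidant that reaches membranes and interrupts the radical chain. Propyl gallate does that, and it does not need working GPX4 to do so.

The main question is concentration, because gallates can turn from protective to harmful. They can oxidize in DMEM and generate hydrogen peroxide, and at high concentrations they can disturb mitochondria and cause rounding or blebbing themselves. I would mostly expect that trouble at many tens to hundreds of micromolar, or with long incubations. You are using 5 to 20 µM, freshly prepared, for six hours in serum, where protection should dominate. If it does weaken at 20 µM, your three doses and the propyl gallate alone group should reveal that. Equal protection at all three would also be unsurprising, since extra antioxidant has little left to do once the chain reaction is suppressed.

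Propyl gallate can also bind iron and inhibit lipoxygenases. That would matter if you wanted to identify the source of the oxidation, but both actions reduce lipid oxidation, so neither undermines the conclusion you propose. Likewise, a scavenger could protect C11-BODIPY better than it protects the cell's own lipids, but you are also measuring shape and viability, and ferrostatin-1 provides a chemically unrelated comparison. A direct effect on the cytoskeleton should show up with propyl gallate alone.

Illuminating medium that contains riboflavin and HEPES can produce peroxide, and LifeAct can alter actin behavior. However, your vehicle cells share the same light, medium and reporter, so blebbing from those causes alone would be visible. Running the oxidation assay in unlabeled cells also keeps GFP out of the oxidized probe's green channel.

Yes, go ahead as planned. I am fairly confident that propyl gallate is suitable over this range, and suppression of both probe oxidation and the shape changes would support an oxidation-dependent response.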